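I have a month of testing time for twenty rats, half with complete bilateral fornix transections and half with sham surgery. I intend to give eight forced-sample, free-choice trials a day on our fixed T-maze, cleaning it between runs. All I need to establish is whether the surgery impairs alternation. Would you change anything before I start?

Keep your plan. A fixed maze can conceal impairment when a circuit is only partly silenced and rats compensate with features of the arms, which is when rotating it between runs helps. Your transections are complete and permanent, and such lesions usually impair the standard task plainly.

Habituate the rats, then run about twelve sessions with balanced sample sides, matching handling and a short delay across groups. Score blind, check that shams alternate well above chance, and compare per-rat accuracy between groups. Confirm the cuts histologically afterward.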